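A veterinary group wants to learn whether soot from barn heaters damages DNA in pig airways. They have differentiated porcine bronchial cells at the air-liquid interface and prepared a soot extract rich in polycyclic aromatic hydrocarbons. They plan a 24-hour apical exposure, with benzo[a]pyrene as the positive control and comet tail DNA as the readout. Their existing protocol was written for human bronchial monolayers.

**1. What is the usual approach, and why might it fail here?**

Most protocols add 1 mM hydroxyurea and 10 µM cytarabine, which stall excision repair so that bulky adducts yield strand breaks. Human bronchial monolayers tolerate this, but once the cells are differentiated, it increases damage with vehicle alone. If pig tissue behaves similarly, a modest soot response could disappear into the background.

**2. How should the group choose its concentrations?**

They should work downward, with 0.25 mM hydroxyurea and 2.5 µM cytarabine as the leading candidate. A suitable pilot covers 1, 0.5, 0.25, 0.125 and 0 mM hydroxyurea, with cytarabine at one hundredth of each concentration, supplied basally throughout exposure. Every level needs vehicle inserts and inserts given about 0.57 µg/cm² benzo[a]pyrene, a dose detectable in human tissue at the reduced strength.

**3. What would show that the choice suits pigs?**

Benzo[a]pyrene should clearly exceed its matched control, that control should stay within or below 20–30% tail DNA, and the inhibitors should cause no cytotoxicity. The starting values rest on limited human work, so the pig pilot decides.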